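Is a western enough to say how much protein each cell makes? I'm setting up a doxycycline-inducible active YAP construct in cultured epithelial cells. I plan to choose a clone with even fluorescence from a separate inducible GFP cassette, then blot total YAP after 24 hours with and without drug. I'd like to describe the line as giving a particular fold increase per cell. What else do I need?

You need coverslips stained for YAP. Even GFP doesn't establish that a second protein is evenly induced. Adult fly fat body makes the point: one driver gives GFP across the tissue, yet strong nuclear accumulation of the activated factor AOP in only about a quarter of cells. Look for the same thing in your clone, because a blot cannot distinguish a modest rise everywhere from a large rise in a few cells.

Fix several treated and untreated cultures alongside those you lyse. Pick cells in the DAPI channel, measure their YAP, and plot both distributions. Count the responding fraction, f, using more than one reasonable threshold. Include whole-cell measurements, since YAP can enter the nucleus without its total changing.

If you find responders among otherwise unchanged cells of similar size and baseline, try 1 + (B − 1)/f, where B is the blot ratio. Accept that estimate only if their whole-cell signal over untreated cells supports it.

Write "per cell" if everything shifts together. Otherwise, publish the culture average with f and the plots.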